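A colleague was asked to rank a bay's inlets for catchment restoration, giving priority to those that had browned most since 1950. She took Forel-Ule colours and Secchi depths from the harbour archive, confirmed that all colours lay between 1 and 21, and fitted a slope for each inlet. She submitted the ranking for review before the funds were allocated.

The ranking needs one more check. Early crews may have carried only the Forel classes (1-11), without Ule's browner 12-21, so the muddiest inlets could rank highest merely because the kit was later completed. For every year, count readings of 12 or more where Secchi depth was roughly 2 m or less. If they are nearly absent, though common in comparable later samples, drop that whole period, even with no equipment change on file. Rank again using the years when Ule classes appear consistently, or use Secchi trends if too few remain.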